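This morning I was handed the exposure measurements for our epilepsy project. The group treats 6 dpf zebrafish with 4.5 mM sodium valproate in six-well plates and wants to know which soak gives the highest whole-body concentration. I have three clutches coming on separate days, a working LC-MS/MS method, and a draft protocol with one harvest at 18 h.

That single harvest assumes that longer means more. It would if uptake and elimination constants stayed put, but I cannot count on that in animals whose livers and kidneys already function. I should plan for about 100 µM at an hour and only a third as much at either five minutes or eighteen hours. The draft could miss the high point entirely.

I will therefore harvest at 5 and 30 minutes and at 1, 3, 8 and 18 hours, taking eight larvae per pool from each clutch. Reports disagree about the decline and the peak time is unsettled, so my own curve has to decide.

With so little entering, my matrix standards should span tissue levels of 4.5–450 µM, adjusted for extraction dilution. Carryover of 1% of larval volume would add 45 µM, so I need timed 15-second albumin washes and a dip-and-wash control.

I will also assay the last bath, read its pH, score movement and look for metabolites. A fall alone would not tell me whether metabolism or toxicity was responsible.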